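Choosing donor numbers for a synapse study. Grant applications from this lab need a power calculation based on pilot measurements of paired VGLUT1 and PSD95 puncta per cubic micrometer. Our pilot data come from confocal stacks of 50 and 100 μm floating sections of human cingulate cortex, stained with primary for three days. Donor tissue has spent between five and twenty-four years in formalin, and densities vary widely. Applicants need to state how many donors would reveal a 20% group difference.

Most people would put the pilot variance straight into a power calculator. However, one incubation can leave long-fixed sections unlabeled inside, distorting both mean and variance. Secure the counts first.

1. Expose spare sections in buffered saline to ultraviolet for 18–24 hours, because autofluorescence obscures dim puncta. Permeabilize and block, omitting retrieval and clearing.
2. Give adjacent sections one, two or three 72-hour rounds at 4 °C, **preparing new primary at 1:200–1:250 every time**. This often recovers apparently missing puncta. Expect to need two rounds at 50 μm and three at 100 μm.
3. Wash and apply secondary for two hours, repeating with fresh solution at 100 μm to reach the interior.
4. Compare depth profiles at matched settings, including the longest-fixed donor and no-primary controls, since support is largely qualitative. Take the fewest rounds giving evenly distributed, crisp puncta. Replace antibodies that fail three.
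5. Restain and recount all pilot donors. For 80% power at two-sided 5% significance, use roughly 16s²/d² donors per group, where s is the between-donor standard deviation and d is 20% of the new mean.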